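Anyone glancing at stem-cell-derived lung alveolar cells grown with fibroblasts might judge them poor copies of primary cells. Yet the fibroblasts, included because primary cells need them, are themselves eroding the derived cells' identity. Grown alone, the derived cells show a closer resemblance.

A herbicide can be misjudged too, when tested on yeast that depends on a plant enzyme. Saflufenacil works better at pH 3 and carfentrazone at pH 6, probably in part because of uptake, so either medium undersells one compound. In both examples, the score partly reflects how well the test happens to suit the subject.

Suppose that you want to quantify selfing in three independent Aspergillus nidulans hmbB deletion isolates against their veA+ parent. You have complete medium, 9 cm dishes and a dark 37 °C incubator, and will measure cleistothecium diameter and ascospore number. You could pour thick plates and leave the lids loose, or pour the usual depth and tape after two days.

The strains correspond to the two cell types, and aeration to the pH. Taping suits the parent but leaves the mutants with tiny, almost empty bodies. All three isolates could agree while understating attainable diameter more than twofold. No analogy supplies the right setting: it is a particular fact that these mutants need both depth and an unsealed lid, probably for moderate oxygen restriction. The parent tolerates this, so separate conditions are unnecessary.

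1. Pour 40–45 mL per dish, and inoculate so that colonies keep free edges.
2. Use no tape, Parafilm or airtight box on these plates.
3. Run taped and ordinary-depth unsealed plates alongside.
4. Harvest at four weeks. Waiting until six gives more spores, but essentially no live ones.
5. Find the normal-sized cleistothecia at the perimeter, record their frequency, and measure and crush at least ten, scoring miniatures separately.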